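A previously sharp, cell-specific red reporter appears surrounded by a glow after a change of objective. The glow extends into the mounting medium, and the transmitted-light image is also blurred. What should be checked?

Check first that the new objective has the right immersion medium and a clean front lens. Blur in both channels, with glow extending beyond the tissue, points to the optics rather than the reporter. The usual culprit is oil on a dry or water objective, easily picked up from a slide just viewed under oil. Clean the lens with lens tissue and the manufacturer's recommended solvent, and use a fresh slide. For an immersion objective, apply a fresh drop of the medium named on the barrel, avoiding bubbles.

Next, check the correction collar and coverslip. Most objectives expect a single No. 1.5 coverslip, about 0.17 mm thick, facing the lens. Set the collar to 0.17 and the correct medium, then adjust it while refocusing on a small bright feature until the halo is smallest. Make sure the objective is screwed in and clicked into position.

If the blur appears only deep in the sample, suspect refractive index mismatch, typically from an oil objective looking into an aqueous mount. A water immersion objective will do better.

The quickest test is to view the same field with the original objective. If that is also blurred now, remount the sample. If it is sharp, try fluorescent beads with the new one. A halo that persists after cleaning and adjustment suggests the objective needs servicing.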